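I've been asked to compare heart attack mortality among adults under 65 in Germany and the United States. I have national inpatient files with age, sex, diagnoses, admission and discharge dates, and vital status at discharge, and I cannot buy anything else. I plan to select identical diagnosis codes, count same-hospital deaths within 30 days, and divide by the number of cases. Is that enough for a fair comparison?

Matching the codes won't be enough. Someone who dies in a U.S. emergency department before admission never enters my file, whereas Germany counts such deaths. Across all ages, about one in eight U.S. hospital heart attack deaths is missing, so my plan would penalize Germany.

Without emergency records I can't restore those patients, but I can remove the earliest deaths on both sides. I'll start with D/N, deaths over cases. Then I'll count stays with identical admission and discharge dates, N0, and their deaths, D0, and calculate (D − D0)/(N − N0) in each country. Both versions will retain transferred inpatients and be standardized by sex and 5-year age group.

The price is steep. Where recording is complete, this discards over a quarter of heart attack deaths, though my age band's share may differ. It understates absolute mortality and could hide real differences in early care. Overnight stays under 24 hours also remain.

I'll report the usual and corrected German-to-U.S. ratios together, without treating the remaining gap as proof of worse care.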